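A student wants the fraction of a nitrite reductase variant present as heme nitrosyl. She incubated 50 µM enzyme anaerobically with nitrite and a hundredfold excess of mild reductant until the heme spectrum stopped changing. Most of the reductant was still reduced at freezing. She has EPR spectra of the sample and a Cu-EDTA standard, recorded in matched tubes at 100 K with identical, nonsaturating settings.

Calling this count artificially low would misread the electron supply. For nitrosyl concentration N and remaining enzyme E,

dN/dt = k(form)E − k(off)N + k(on)[NO]E.

When reductant runs out, k(form) vanishes and N falls, so an NO donor is needed to enlarge the last term. Here reductant remained plentiful, sustaining formation, and the plateau shows that dN/dt had reached zero.

Ordinary counting therefore applies. Each nitrosyl contributes one spin, so N equals the copper concentration multiplied by the sample-to-standard ratio of g-corrected double integrals. Occupancy is N divided by 50 µM.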